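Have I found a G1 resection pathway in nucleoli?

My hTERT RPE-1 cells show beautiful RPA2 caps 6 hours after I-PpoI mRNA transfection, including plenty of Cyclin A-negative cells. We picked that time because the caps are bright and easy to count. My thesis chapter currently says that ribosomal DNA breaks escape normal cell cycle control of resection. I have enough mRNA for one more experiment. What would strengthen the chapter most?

Best answer: Spend it on coverslips fixed at 0, 1, 2, 4 and 6 hours. If you can afford just one, take 2 hours, when most nucleoli already have caps.

Your present images cannot support that sentence. Expect RPA mainly in Cyclin A-positive cells at 1–2 hours, with G1 joining from roughly 4 hours. Your bright endpoint falls after the clearest difference has passed.

Include γH2AX to establish that early G1 cells are as damaged as their neighbours, and use inactive I-PpoI to set the RPA cutoff. Count foci inside nucleoli as well as around them, because RPA can precede caps. Graph RPA-positive damaged cells over total damaged cells separately for each Cyclin A class. To call this resection, look for RPA2 Ser4/Ser8 phosphorylation and a drop with MRE11 inhibition.

If S/G2 leads, write that prompt resection is cell cycle dependent, and discuss late G1 signal separately. I-PpoI may keep recutting repaired sites until even G1 cells resect them, but your time course cannot distinguish that from intrinsically slow G1 resection.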